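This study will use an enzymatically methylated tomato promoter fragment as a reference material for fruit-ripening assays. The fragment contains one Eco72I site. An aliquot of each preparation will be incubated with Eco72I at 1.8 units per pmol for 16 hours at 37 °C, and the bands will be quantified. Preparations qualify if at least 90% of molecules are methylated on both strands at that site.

Acceptance will require C/h ≤ 0.10, where C is the preparation's cut fraction and h is that of hemimethylated DNA. Simply allowing 10% cleavage could pass about 20% incomplete material, because roughly half of hemimethylated molecules survive this digest, whichever strand is methylated. The provisional cleavage limit is therefore 5%.

As one half is only approximate, we will measure h on top-methylated and bottom-methylated synthetic duplexes with the promoter's flanks, digested under matching conditions, and use the lower value. Runs will count only if unmethylated controls are completely cut and fully methylated controls remain essentially intact.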